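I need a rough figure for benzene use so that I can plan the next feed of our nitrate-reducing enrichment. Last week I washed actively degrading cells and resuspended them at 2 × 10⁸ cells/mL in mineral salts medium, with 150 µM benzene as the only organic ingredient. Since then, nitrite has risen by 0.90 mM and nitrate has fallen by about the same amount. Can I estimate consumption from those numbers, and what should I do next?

A hasty division by 15 would give 60 µM and run somewhat low, because some benzene goes into biomass. Apart from that allowance, the ordinary conversion suits your culture.

Nitrite becomes seriously misleading when a mixed enrichment is heavily diluted into medium with organic additives such as vitamins. Other members can then reduce nitrate before the degraders start. Your cells are dense, washed and already active, and benzene is the only organic compound supplied, so that cause is absent. The matching nitrate loss also shows that little nitrite is being reduced further.

Go ahead and divide 900 µM nitrite by 15 for complete oxidation, and by about 10 to allow for growth. This gives roughly 60–90 µM consumed, leaving 60–90 µM. At the same pace, the remainder should last about five to ten days, so plan to feed in four or five. Keep following both ions, and use the same calculation while they continue to change one-for-one.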